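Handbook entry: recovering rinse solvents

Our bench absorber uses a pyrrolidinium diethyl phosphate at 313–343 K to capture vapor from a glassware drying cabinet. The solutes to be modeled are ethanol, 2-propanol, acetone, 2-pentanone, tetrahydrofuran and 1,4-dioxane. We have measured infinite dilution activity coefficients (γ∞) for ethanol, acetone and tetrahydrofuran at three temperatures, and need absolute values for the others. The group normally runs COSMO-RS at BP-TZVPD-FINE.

1. Read the solute list, because accuracy depends on family. FINE causes trouble in these liquids when absolute hydrocarbon values are needed, overestimating alkanes around tenfold, and BP-SVP-AM1 is then the better start. This list contains only alcohols, ketones and cyclic ethers, which FINE handles well. Keep the normal setting.

2. Generate the solutes and both ions at the FINE level and load the matching parametrization. Its parameters were fitted to that kind of input, so files from other levels should stay out of the job.

3. Calculate γ∞ for all six solutes over the operating range, including the measured temperatures. This gives a direct comparison for little extra work.

4. Put the output on the experimental ion-pair basis. If the ions were entered as separate components, halve γ∞ unless the software has done so. Missing or repeating this conversion introduces a twofold error.

5. Make the routine check against measurement, since laboratories report mixed results. For each family, calculate the mean and root mean square of ln(predicted/measured). The mean shows the direction of the bias and the root mean square shows the typical error. Logarithms treat overestimates and underestimates evenly. Expect agreement within a few tens of percent, and revisit the setup and level if it is much worse.

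6. Compare calculated and measured slopes of ln γ∞ against 1/T. A reasonable value can still come with the wrong temperature trend, which matters for regenerating the liquid.

7. Enter the measurements for ethanol, acetone and tetrahydrofuran, since measured values are more reliable. Use FINE for the other three, and vary them by the error from step 5 to confirm that the absorber still meets its target.

8. Record the level, release and mole fraction basis, because a new anion or parametrization release will need a fresh check.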